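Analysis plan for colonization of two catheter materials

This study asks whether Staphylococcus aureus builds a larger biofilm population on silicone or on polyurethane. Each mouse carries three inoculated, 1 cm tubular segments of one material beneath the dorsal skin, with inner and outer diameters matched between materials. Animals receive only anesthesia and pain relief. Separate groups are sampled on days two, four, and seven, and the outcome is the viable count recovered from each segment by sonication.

Segments will be implanted whole. We will average log10 CFU within each mouse and report the difference between material means on each day, with a 95% confidence interval.

Splitting tubes lengthwise and placing them lumen down matters when a systemic antibiotic is being assessed, because plugs of tissue and immune cells can shelter bacteria from the drug. These animals receive no antibiotic, so there is no treatment effect to obscure. Intact segments support biofilm well, and their counts directly answer our question about colonization.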